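A red pellet forms when bacterial polysaccharide binds Congo red and the culture is spun down, so dye lost from the liquid serves to measure polysaccharide. But the antibiotic gentamicin can precipitate the dye too, and that loss is scored as binding.

Ordinary antibody assays for the blood protein ANGPTL3 also overcount. They detect both its active three-chain form and the apparently inactive single chains that seem to dominate serum. In each assay, one contributor gets credit for a shared total.

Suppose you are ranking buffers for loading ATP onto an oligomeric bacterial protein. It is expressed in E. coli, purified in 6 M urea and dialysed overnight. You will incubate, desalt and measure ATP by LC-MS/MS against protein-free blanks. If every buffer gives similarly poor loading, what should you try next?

This reading also pools every source of the analyte, and whatever arrives with the sample escapes a sample-free blank. Here the protein itself may contribute, making failed loading look like weak loading. ATP and ADP, probably from the host, can survive urea and extensive dialysis. The evidence is limited to traces in one protein, but traces matter when loading is poor. Before screening more buffers:

1. Extract freshly purified protein in 80% methanol with labelled internal standards.
2. Repeat the incubations, adding same-batch protein without ATP and buffer alone. Desalt identically.
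3. Subtract each protein sample's matching blank and divide by its recovered monomer.
4. Subtract the no-ATP occupancy, and rank only gains exceeding replicate uncertainty.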